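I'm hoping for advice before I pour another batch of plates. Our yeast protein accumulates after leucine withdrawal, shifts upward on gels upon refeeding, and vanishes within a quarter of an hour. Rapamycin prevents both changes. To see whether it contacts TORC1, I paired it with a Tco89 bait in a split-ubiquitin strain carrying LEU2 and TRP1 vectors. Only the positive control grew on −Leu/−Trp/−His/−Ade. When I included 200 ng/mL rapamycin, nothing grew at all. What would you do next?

Replace the rapamycin with **75 µM MG-132, 0.003% SDS and 0.5% DMSO in the agar**. Your observations suggest that active TORC1 marks the prey for disposal, and TORC1 has to be active for colonies to form. Titrating rapamycin downward may simply restore degradation along with growth, while still disturbing your bait complex. MG-132 acts at the proteasome, after the marking step, so phosphorylated prey can build up in a standard strain that is still dividing.

Start by dissolving MG-132 at 7.1 mg/mL in DMSO to obtain a 15 mM solution. Prepare synthetic dextrose −Leu/−Trp agar to monitor general growth. Replace your quadruple dropout with two media, −Leu/−Trp/−His and −Leu/−Trp/−Ade, since a modest interaction may not satisfy both reporters at once.

After autoclaving, let each medium cool to roughly 55°C. For every 500 mL, mix in 2.5 mL of the drug solution and 150 µL of 10% SDS. The detergent matters because yeast otherwise admits MG-132 poorly. Make comparison plates of all three media with the same SDS and plain DMSO.

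Bring your pair, the bait with a positive prey, and the bait with a negative prey to an OD600 of 1. Put a tenfold dilution series of each on all six plate types and leave them for three days at 30°C.

Inspect −Leu/−Trp first, where the strains should look alike. If controls are weak only with MG-132, use less of it. Then compare spots within each selective plate. Growth beyond the negative control indicates an interaction, and dependence on the drug is consistent with turnover having concealed it.

These amounts have not been optimized or compared with low-dose rapamycin. If you see nothing, blot treated and untreated cells to establish that prey levels actually rose. Vacuolar destruction, weak expression and incorrect fusion orientation need other remedies. If you see a signal, back it up with an in vitro kinase or binding assay, because the inhibitor spares many proteins besides yours.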